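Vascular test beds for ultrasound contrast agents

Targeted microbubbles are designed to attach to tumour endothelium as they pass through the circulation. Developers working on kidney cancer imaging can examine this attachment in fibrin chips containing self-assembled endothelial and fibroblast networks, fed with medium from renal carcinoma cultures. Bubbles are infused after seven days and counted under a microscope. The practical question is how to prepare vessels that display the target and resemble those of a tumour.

Begin with one part conditioned medium to two parts fresh. Richer mixtures are tempting because they can induce more target, but from one-half upward the vessels become misshapen and may admit no bubbles. A low count could then reflect failed delivery.

Collect and clarify 20 mL of medium after five days on roughly one million tumour cells. After the chips' first 24 hours in complete medium, stop adding VEGF and FGF in every group, as the one-third recipe assumes. Introduce the mixture a day later, holding other supplements at normal final levels. Refresh millilitre reservoirs every other day, and re-establish a 10 mm head daily in alternating directions. Before infusing bubbles, confirm that 70 kDa dextran traverses the bed. Dilute further if it cannot, or if the gel detaches.

This guidance derives from qualitative experience with a single colorectal line. For renal cells, try fractions near and below one-third alongside matched cell-free medium. Continued VEGF and FGF also supports perfusable unconditioned networks in some hands, so test both schedules with and without conditioning. Adopt the combination that changes vessel shape while preserving reliable flow.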